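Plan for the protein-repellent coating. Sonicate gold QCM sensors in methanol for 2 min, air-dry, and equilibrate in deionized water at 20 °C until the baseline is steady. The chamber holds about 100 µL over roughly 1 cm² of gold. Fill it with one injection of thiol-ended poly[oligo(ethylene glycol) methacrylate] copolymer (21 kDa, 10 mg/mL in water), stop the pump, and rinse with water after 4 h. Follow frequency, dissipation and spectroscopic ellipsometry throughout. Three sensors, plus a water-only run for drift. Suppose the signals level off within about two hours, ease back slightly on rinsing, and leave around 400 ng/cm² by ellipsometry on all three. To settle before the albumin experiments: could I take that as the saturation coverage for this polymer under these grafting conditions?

A plateau can mean that the surface is full or that the supply has run out, so let's compare the two amounts. We inject 100 µL at 10 mg/mL, which is 1 mg of polymer, and the gold keeps about 0.4 µg. That is 0.04% of the supply, a 2,500-fold excess. Even if only one chain in a hundred had a usable thiol, we would have 25 times what we need.

Could stopping the pump starve the surface locally? The chamber is about 1 mm deep, and the whole coating corresponds to the polymer in just 0.4 µm of solution. With a rough diffusion coefficient of 50 µm²/s, chains cover that distance in well under a second and travel most of the chamber's depth in two hours. Delivery is therefore far faster than the levelling off we see, which points to attachment slowing as the surface gets crowded.

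Next, could we be counting loosely held material? Our 400 ng/cm² works out to roughly 0.11 chains per nm², or anchors 3 nm apart, and a dry thickness of 3 to 4 nm. With coils roughly 6 to 8 nm across, neighbours already overlap, which is where we expect grafting from solution to stall. The slight loss on rinsing fits the removal of a few loose chains from an otherwise stable layer. The QCM mass should be higher because it includes coupled water, so ellipsometry gives the appropriate figure.

Yes, we can take about 400 ng/cm² as the practical saturation coverage for this polymer in water at 20 °C, with this concentration and gold preparation. A poorer solvent might pack the chains more densely, but a second injection or continuous flow should add little. We can go on to the albumin experiments.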